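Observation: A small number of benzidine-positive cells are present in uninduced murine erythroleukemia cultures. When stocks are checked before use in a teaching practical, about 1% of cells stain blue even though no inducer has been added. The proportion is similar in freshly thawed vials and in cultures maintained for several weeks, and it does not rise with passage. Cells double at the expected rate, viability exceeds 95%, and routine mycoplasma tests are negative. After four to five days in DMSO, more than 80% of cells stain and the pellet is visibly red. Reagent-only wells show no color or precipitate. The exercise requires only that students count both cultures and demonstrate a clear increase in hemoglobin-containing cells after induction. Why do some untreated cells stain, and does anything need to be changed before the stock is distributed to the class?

The blue cells have differentiated spontaneously, which is normal for murine erythroleukemia lines. Nothing needs to be changed before the stock is distributed.

These cells are erythroid precursors arrested at about the proerythroblast stage, but the block is slightly leaky. In each generation, a few commit to differentiation without an inducer and accumulate hemoglobin, whose heme catalyzes the oxidation of benzidine by peroxide to give the blue color. Committed cells divide only a few more times, so they are continually diluted out and replaced, leaving a steady background. About 1% is typical, and its stability, together with normal growth, clean blanks and induction above 80%, indicates a healthy, responsive stock.

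A few routine measures will help the class get the same result:

- Keep the stock in logarithmic growth, at roughly 100,000 to 1,000,000 cells per mL, and retain early-passage vials as a reserve.
- Start induction four to five days ahead with the serum lot and DMSO concentration already tested, usually 1.5 to 2%. Split the untreated culture as needed so that it does not overgrow.
- Add peroxide to the stain shortly before use, and have both cultures read after the same interval, because the color changes on standing. Benzidine is a carcinogen, so staff should prepare it and collect the waste.
- Ask students to count at least 200 cells per culture, using a shared image to agree on what counts as blue. At a 1% background, finding anywhere from zero to five positive cells in 200 is ordinary sampling variation, and pooling class counts gives a better estimate.

A sentence in the handout will stop students from mistaking the background for an error: "About 1% of untreated cells differentiate spontaneously and will stain blue, so compare the percentage of positive cells in the two cultures." It also makes a useful discussion point about why an untreated control is needed.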